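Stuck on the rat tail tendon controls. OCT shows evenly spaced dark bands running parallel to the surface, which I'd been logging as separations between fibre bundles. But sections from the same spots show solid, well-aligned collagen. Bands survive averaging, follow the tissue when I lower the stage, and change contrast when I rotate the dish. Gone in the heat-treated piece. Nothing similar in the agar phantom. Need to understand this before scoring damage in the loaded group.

These are almost certainly birefringence bands, so my controls look intact. Aligned collagen changes the light's polarisation with depth, and signal fades wherever it mismatches the reference. That explains the rotation effect, and their absence in agar and denatured tendon.

1. I'll confirm by adjusting the polarisation controller with the tendon still. The bands should shift or change contrast while real gaps stay put. Their spacing should be wavelength divided by twice the birefringence, roughly 130 to 220 µm of tissue at 1300 nm.
2. For structural scoring, I'll use polarisation-diverse detection if available. Otherwise, I'll average intensity images from two settings that swap the bright and dark bands.
3. I'll rescore the controls blind alongside the loaded group, counting only gaps that persist across settings and adjacent slices, and check a subset against histology. If I can't change polarisation, I'll compare registered scans at dish angles 45 degrees apart.
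4. I'll keep fibre orientation, tilt, hydration and tension consistent, using a small preload, since straightening the crimp can itself alter the bands.

The unblended images are worth saving, because wider or lost bands may reveal collagen disorganisation before gaps appear. I can measure spacing before and after loading at the same preload, with the heated piece as my positive control for lost birefringence.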